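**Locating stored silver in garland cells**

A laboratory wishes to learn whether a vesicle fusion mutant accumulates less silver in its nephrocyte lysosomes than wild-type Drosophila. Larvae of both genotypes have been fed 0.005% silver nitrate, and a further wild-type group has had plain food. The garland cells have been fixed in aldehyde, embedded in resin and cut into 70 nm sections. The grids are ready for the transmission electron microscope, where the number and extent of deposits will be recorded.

These sections can be imaged by standard practice. Silver inclusions need extra preparation when they are photographed with visible light, because they may be only yellowish until a uniform UV exposure turns them brown. Here the image is formed by electrons. Silver scatters electrons strongly whatever the colour of the deposit, so UV development is unnecessary.

1. Code the grids so that the operator does not know their genotype. Include several larvae per group, with sections of matching thickness.
2. Begin with sections that have not been post-stained, since lead or uranyl precipitates can be mistaken for tracer.
3. Align the microscope and choose one accelerating voltage, such as 80 kV. Keep magnification, beam conditions and camera settings consistent between groups.
4. Examine the plain-food group to establish the normal appearance of lysosomes. These can contain dense material of their own, particularly if osmium was used during processing.
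5. Select cell profiles at low magnification by a rule decided in advance, for example every profile containing a nucleus. Retain those without deposits, and avoid sampling one cell repeatedly in neighbouring sections.
6. Record an overview of each profile, followed by systematically spaced fields at a magnification that resolves the membranes around the deposits.
7. Where identity is doubtful, confirm silver by energy-dispersive X-ray analysis, if available.
8. Count the compartments containing deposits and measure deposit area, using the same criteria throughout. Divide each measure by the area of cytoplasm examined.
9. Average the values within each larva, decode the grids, and compare genotypes with the larva as the independent unit.

A thin section samples only a small part of a cell, so one empty profile does not show that the cell lacks silver. A consistent reduction indicates less storage, which could arise from poor uptake or poor delivery to lysosomes. A short fluorescent dextran pulse in fresh tissue helps to tell these apart.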